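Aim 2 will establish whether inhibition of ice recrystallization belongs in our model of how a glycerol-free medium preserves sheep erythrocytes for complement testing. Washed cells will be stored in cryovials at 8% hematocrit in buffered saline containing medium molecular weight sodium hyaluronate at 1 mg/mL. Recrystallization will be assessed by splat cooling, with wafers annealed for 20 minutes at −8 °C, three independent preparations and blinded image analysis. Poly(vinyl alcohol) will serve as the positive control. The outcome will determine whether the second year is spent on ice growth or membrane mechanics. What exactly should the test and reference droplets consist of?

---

The usual splat comparison would be hyaluronate in buffered saline against saline alone. Salt maintains liquid channels between ice grains, which avoids the false positives seen in pure water, and blinding and poly(vinyl alcohol) cover scoring bias and assay sensitivity. That comparison would show whether hyaluronate inhibits recrystallization by itself.

The aim, however, concerns what happens in a vial containing 8% erythrocytes. As ice forms, cells and polymer are crowded into the same channels. At −8 °C, isotonic saline is concentrated roughly fourteenfold, so cells occupy much of the unfrozen space and may obstruct moving grain boundaries. Some will also rupture. The suspension holds about 25 mg/mL of hemoglobin, so just 4% lysis releases a mass of protein equal to that of the hyaluronate. Cells, membranes and protein could thus change both baseline ice growth and the polymer's effect on it. The direction is uncertain, but there is a credible risk that a cell-free result would misdirect the second year.

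The test droplets should therefore contain washed sheep erythrocytes at 8% hematocrit in the storage saline with 1 mg/mL sodium hyaluronate. The reference droplets should contain the same cell batch at 8% in identical saline without hyaluronate, held equally long before splatting. Poly(vinyl alcohol) goes into that reference suspension as the positive control, which also shows whether grains remain measurable among the cells.

Two precautions make the result interpretable. The same solutions should be run without cells, and hemolysis should be measured in matched frozen and thawed samples, since membrane protection could alter ice growth indirectly by changing protein release. Smaller grains with hyaluronate in the cell-containing pair, unexplained by lysis, would justify a year on ice growth even if the cell-free pair is negative. No difference, with a working positive control, would favor membrane mechanics.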